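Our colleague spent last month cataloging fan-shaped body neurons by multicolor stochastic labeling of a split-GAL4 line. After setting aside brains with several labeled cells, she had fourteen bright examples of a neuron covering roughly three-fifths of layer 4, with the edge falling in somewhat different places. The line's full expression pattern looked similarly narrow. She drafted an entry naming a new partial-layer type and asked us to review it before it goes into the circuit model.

The entry is premature. A split-GAL4 line can apparently truncate its neurons, though how often is unknown. All fourteen cells and the full pattern share that risk, and brightness cannot establish normal growth.

She should retrieve the multicell brains and compare known types' arbor-to-layer width ratios with those in other lines. Widespread shortening would implicate her driver. She should then find the target, by soma and tract, in a line sharing neither hemidriver or in electron microscopy from another genotype, and adopt that extent. Meanwhile, the type remains putative, and the model needs both partial and full coverage.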